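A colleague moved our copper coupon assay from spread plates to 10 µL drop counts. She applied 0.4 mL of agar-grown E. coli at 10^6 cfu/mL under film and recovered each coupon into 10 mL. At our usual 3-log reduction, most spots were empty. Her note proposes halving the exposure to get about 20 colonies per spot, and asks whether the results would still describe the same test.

They would not, because contact time sets the log reduction, R. She should raise the density instead. Colonies per spot equal density × 0.4 × 10^(−R) × 0.01/10, so 5 × 10^7 cfu/mL should give 20.

Although copper-binding arithmetic predicts protection in crowded films, expect roughly the same fractional kill between 10^5 and 10^9 cfu/mL. She must harvest the extra cells from agar, since liquid culture makes them less susceptible. Support for density independence is limited and varies between laboratories, so she should first compare R at three densities in one run.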